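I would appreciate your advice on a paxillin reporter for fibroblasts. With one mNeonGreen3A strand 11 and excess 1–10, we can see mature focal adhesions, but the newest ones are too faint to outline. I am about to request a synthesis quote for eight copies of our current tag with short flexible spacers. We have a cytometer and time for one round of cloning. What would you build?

Build a small set of arrays whose repeats each stop at residue 13, followed by one or two added aspartates. Make both forms with and without tyrosine at position 12, preserving the spacers.

This drops the dispensable terminal aspartate and methionine pair. Full-length strands gain little from repetition, apparently because they bind one another, and a good redesign can be several times brighter at eight copies.

Spend your cytometer time comparing these arrays with your original eight-copy design, normalized to a cotranscribed reference. Single-copy tests could miss the problem entirely. Take the brightest array that shows no aggregates under the microscope.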